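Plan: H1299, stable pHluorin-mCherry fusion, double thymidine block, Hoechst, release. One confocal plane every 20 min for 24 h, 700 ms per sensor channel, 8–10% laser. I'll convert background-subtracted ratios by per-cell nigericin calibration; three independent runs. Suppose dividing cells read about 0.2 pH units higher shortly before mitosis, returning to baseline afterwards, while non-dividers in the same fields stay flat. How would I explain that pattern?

The light dose stands out, with about 72 rounds of 700 ms exposures on Hoechst-stained cells. Unequal bleaching of the two fluorophores could shift the ratio, and photodamage could shift pH itself. Both should accumulate with time, though, and affect neighbouring cells too. Here the signal rises and recovers in step with each cell's division, while equally illuminated non-dividers stay flat, so light is a poor explanation. The fused mCherry also cancels changes in sensor amount and cell thickness as cells round up, and per-cell calibration handles differences in sensor response.

The pattern is best read as a real, transient alkalinisation linked to the cell cycle. A rise of 0.2 units means roughly 37% fewer free protons. The likely explanation is increased acid extrusion in late S/G2, with the Na⁺/H⁺ exchanger NHE1 the leading candidate, followed by resetting as cells complete division. Higher pH may favour mitotic entry, although these traces establish timing alone. I would align them to anaphase and report the rise for each of the three runs.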